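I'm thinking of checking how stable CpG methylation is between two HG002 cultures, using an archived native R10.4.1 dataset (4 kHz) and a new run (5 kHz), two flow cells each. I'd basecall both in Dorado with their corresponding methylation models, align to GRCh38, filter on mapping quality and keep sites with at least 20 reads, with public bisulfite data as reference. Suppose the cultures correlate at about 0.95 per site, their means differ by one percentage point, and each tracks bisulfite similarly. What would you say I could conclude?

Nanopore methylation calls come from current shifts as DNA passes through the pore at roughly 400 bases per second, giving about 10 samples per base at 4 kHz and 12.5 at 5 kHz. Could that difference make the runs incomparable? Both sample each base amply, and each has its own matched model. A substantial distortion should also show up as shifted means or poorer bisulfite agreement in one run, and you see neither.

So I'd conclude that CpG methylation is highly stable between these cultures at the sites covered. A correlation of 0.95 is about what read sampling allows at such depths, and one percentage point is within ordinary technical variation.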